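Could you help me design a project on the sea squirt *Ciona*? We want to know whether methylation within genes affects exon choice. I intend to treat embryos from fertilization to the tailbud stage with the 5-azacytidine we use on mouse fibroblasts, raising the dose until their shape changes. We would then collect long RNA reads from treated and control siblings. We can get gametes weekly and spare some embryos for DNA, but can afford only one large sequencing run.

Spend those spare embryos on methylation measurements before you commit the large run. A bent tail can appear with methylation intact. In early *Owenia* worms and *Nematostella* anemones, drugs of this class injure embryos yet demethylate them very little. That does not settle what happens in *Ciona*, since the same drug works strongly in *Daphnia*, so test it as follows.

First, divide several independent fertilizations among a few compounds and doses, with matched solvent dishes, over your intended window. Alongside your drug, try zebularine, the best of the analogs in *Owenia* despite its small effect, and GSK-3484862. At 5 µM, the latter gives roughly a sixfold reduction in normal-looking *Nematostella*, though it may not do so in your animal.

Second, follow cleavage, gastrulation, survival and formation of organs such as the notochord. Tally disorganized embryos apart from those that are patterned but behind.

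Third, assay every condition in replicate by shallow enzymatic methyl sequencing, adding methylated and unmethylated control DNA to check conversion. Subtract the treated level from the control level, and report this both in percentage points and as a fraction of the control.

Fourth, budget for the reduction you actually find. If it is slight and dispersed, you may see no significant differentially methylated regions. Reserve DNA from the final batches so you can verify the loss in them as well.

Fifth, plan to check that genes with altered splicing carry methylation in control siblings, and seek separate support, such as genetic disruption, before claiming a cause.

Let the pilot determine the purchase. Defects without loss mean you should try another compound, dose or window. Loss with defects leaves toxicity as a rival explanation and calls for a second method. Book the long-read run when you have measurable loss in normally developing tailbuds.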